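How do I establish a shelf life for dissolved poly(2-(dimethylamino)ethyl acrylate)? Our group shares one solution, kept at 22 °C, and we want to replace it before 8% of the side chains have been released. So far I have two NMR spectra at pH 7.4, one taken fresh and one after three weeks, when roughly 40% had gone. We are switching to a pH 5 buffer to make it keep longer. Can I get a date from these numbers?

Most people would fit one rate constant to those spectra and divide it by 250 for the drop in hydroxide. Both moves make the shelf life too long. Hydrolysis is fastest at the beginning, so a three-week average hides the early loss. More seriously, moving to pH 5 slows this kind of polymer only about six- or sevenfold initially and about twentyfold later. Neighbouring amino groups may be responsible, although that is unproven.

Work from rates at your storage pH instead.

1. Turn the allowance L into a budget, B = −ln(1 − L). Yours is 0.083. If a fraction x0 has already been released, subtract −ln(1 − x0).
2. Set a provisional limit of B/k1, where k1 is the initial rate constant. A starting estimate at pH 5 and 22 °C is 0.016 per day, giving about five days for intact material. That value applies to a hydroxyethyl acrylate copolymer at 5 mg/mL in deuterated phosphate saline, so check it for yours.
3. Follow the fraction x released as dimethylaminoethanol by proton NMR in your actual formulation. Measure immediately, several times on day one, and daily for at least a week.
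4. Check the pH each time. The polymer can overwhelm a weak buffer, and phosphate or citrate–phosphate is likely to hold better than acetate.
5. Plot −ln(1 − x) against time. Fit an early slope k1 and a later slope k2, choosing the breakpoint t1 from the data. Expect it near one day.
6. Using upper confidence bounds on both rates, take B/k1 as the limit if B ≤ k1·t1. Otherwise take t1 + (B − k1·t1)/k2.
7. Age a separate batch to that date and confirm that it passes.

If you later move the bottle to a refrigerator, measure the rates again at that temperature.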